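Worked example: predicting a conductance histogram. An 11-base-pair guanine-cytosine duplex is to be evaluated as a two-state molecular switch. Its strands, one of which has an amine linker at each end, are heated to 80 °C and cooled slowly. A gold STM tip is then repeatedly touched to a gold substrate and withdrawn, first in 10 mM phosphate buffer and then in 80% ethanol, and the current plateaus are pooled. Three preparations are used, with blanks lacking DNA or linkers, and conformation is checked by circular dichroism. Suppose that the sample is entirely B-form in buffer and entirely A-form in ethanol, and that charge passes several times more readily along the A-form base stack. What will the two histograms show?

What I actually measure is current through the whole junction, including gold, amines, linkers and DNA. Could the contacts hide the switch? If they acted as a dominant series resistance, they would compress it. But short amine-bound molecules conduct roughly a thousandth to a hundredth of the conductance quantum, generally better than I expect for eleven base pairs. In the tunnelling picture, contact transmission multiplies the bridge's transmission, so identical contacts preserve the ratio.

Solvent could still alter those contacts. Amine protonation mainly changes how often junctions form, while changes in gold's work function can shift conductance modestly. Cancellation would require an opposing shift of several times, which is possible but not my expectation. If conformation had no effect, I would expect overlapping or modestly displaced peaks, so a small shift alone would be weak evidence.

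What else could give plateaus? The doubly linked strand could bridge alone, but annealed GC duplexes should predominate, and floppy, poorly stacked single strands are unlikely to give a competing sharp peak. Solvent features and nonspecific binding would appear in the blanks, while ionic leakage, with the usual insulated tip, adds a background without plateaus.

I expect one main molecular peak in each histogram, with the ethanol peak at several times the conductance of the buffer peak. On a logarithmic axis, that is a shift upward of roughly half a decade or somewhat more. The peaks will be broad and may overlap or differ in height, and neither should appear in the blanks.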